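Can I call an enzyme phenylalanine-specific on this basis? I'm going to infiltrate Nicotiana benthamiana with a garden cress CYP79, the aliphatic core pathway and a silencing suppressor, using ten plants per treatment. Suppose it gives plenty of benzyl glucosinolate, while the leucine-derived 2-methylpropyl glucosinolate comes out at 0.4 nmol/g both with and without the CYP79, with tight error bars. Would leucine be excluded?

Best answer: You would be taking equal totals to mean equal sources. But an addition to a living system can shut down one source of a compound while supplying another, leaving the total where it was.

Here the first source is presumably the leaf's own oximes. The 2-methylpropyl background can vanish with the phenylalanine-using CYP79A2, perhaps through competition, though the evidence is slim. If your enzyme does likewise, the whole 0.4 nmol/g is its own work, and you would be rejecting a real substrate.

Call leucine unresolved, with a contribution between 0 and 0.4 nmol/g, because the no-CYP79 level isn't a constant. Run CYP79A2 as a second control, keeping downstream genes and each strain's dose the same, and publish all three treatments unsubtracted, with detection limits. If CYP79A2 is about as active as your enzyme and removes the signal that yours retains, suspect weak leucine use, and look for the oxime in microsomes fed leucine alone. Before claiming specificity, also try the aromatic core pathway, which can yield several times more of a leucine-derived product.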